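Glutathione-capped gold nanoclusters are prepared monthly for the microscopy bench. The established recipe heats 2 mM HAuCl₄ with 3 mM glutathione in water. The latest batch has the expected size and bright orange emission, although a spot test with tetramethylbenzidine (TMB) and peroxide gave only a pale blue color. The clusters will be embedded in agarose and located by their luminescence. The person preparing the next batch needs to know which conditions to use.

1. Keep the mixture at its natural pH, around 2, and heat at 70 °C for 24 hours, because this established recipe provides the emission you need.
2. Disregard the pale TMB test. Acidic growth is a drawback when clusters must act as peroxidase mimics, which calls for about pH 10 before heating. These clusters are detected by their light, so catalytic speed is irrelevant.
3. Purify as usual and compare emission with a previous good batch at equal gold concentration, since brightness determines whether they will work under the microscope.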